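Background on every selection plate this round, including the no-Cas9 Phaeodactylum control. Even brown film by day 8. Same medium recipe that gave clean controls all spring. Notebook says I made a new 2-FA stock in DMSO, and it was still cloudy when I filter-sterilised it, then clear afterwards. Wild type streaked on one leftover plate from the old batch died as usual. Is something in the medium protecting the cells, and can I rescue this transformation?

Your plates almost certainly contain too little 2-FA, and nothing is protecting the cells. The cloudiness was undissolved drug, which the filter removed. Wild type dying on the old plate also argues against a change in the strain.

Make a fresh 10 mM stock (1.53 mg/mL) in anhydrous DMSO, vortexing and warming to 37 °C until completely clear. Use a new bottle, since absorbed water reduces solubility, and skip filtration. Add it to agar cooled to about 55 °C, at your spring concentration (typically 10 µM). To confirm the cause, plate wild type on both the suspect and fresh batches. If it survives on both, check the powder, your dilution and any adenine supplement.

The transformation is worth rescuing, because the edited cells should still be in the film. Wash each plate off with 1 to 2 mL of medium, keep the suspensions separate, and replate at your usual density and at a tenth of it, since crowding encourages background. Treat the no-Cas9 control identically, and keep some of each suspension in drug-free medium as a backup.

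Expect colonies in two to four weeks, then restreak on 2-FA and sequence. Colonies from the same original plate may be siblings, so count them as independent only if their alleles differ. Repeat the transformation if the control clears and no resistant colonies appear.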